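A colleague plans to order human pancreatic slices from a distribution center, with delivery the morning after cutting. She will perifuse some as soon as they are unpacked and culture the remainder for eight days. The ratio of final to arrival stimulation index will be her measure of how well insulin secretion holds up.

The arrival baseline may flatter her cultures, since shipped slices usually have a low index despite being a day old. Resting raises the index in locally cut slices but is unproven after shipping.

She should divide consecutive slices from several donors between arrival testing and 24 hours' further rest, using replicate chambers and one washout protocol. Alongside absolute basal and stimulated insulin, she needs the index and content-normalized secretion. Tight agreement on both permits arrival testing, broad scatter decides nothing, and weakened responses mean reviewing culture conditions. If the index or response above basal rises, she should switch to rested baselines.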